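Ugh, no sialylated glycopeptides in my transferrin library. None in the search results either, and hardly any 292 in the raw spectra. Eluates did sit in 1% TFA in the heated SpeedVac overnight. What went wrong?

The overnight heat in TFA almost certainly stripped the sialic acids. Their linkages are very acid labile, and warm dilute acid is a standard way of removing them deliberately. Human serum transferrin should be dominated by disialylated biantennary glycans, so the near absence of 292 in the raw data points to the sample rather than the search.

To confirm it, extract m/z 274.092 and 292.103 alongside 204.087 and 366.140. Strong 204 and 366 with little of the other two, plus identifications dominated by the fully galactosylated, unsialylated biennantary form, would fit. That form is 582.19 Da lighter than the one you expected.

Those eluates can't be repaired, so enrich again from leftover digest or start a fresh one. TFA is fine for brief loading and washing at room temperature, but if you're using HILIC, elute in 0.1% formic acid or 0.1% TFA. Dry straight away with the heat off, and remove the tubes as soon as they're done. Splitting the eluate between tubes speeds this up, and if it has to run overnight, freeze-dry it instead. Store at −80 °C, redissolve just before injection and keep the autosampler at about 4 °C.

Before redoing the lot, inject a little unenriched digest that never went through that drying step. Purified transferrin gives glycopeptides that are easy to see without enrichment. If the sialylated forms are there, your protein and instrument method are fine, and you can test one aliquot through the gentler preparation. If they're missing there too, try fresh human serum transferrin, since some recombinant versions aren't sialylated. Also check that your precursor range reaches about m/z 1,800 and that the glycan list includes NeuAc.

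Rebuild the library from the new runs, because the current one will miss sialylated forms even in good samples. Keep the old eluate as a desialylated reference, but don't use anything dried alongside it for glycoform quantification.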